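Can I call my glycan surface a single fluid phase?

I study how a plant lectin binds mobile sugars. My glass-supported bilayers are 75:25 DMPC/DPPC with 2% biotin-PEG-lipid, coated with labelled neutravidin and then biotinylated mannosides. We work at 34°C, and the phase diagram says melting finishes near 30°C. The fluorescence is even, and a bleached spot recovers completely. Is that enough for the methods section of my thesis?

Best answer: Not yet. The diagram describes bare lipid, and a few degrees above melting, binding neutravidin can apparently induce gel domains. At a few hundred nanometres or less, they escape your microscope. Anchors travel around them through connected fluid, so the spot still refills.

The most useful check is atomic force microscopy (AFM) before and after coupling. Here is the whole procedure.

1. Prepare your mixture, neighbouring ratios and a fully fluid reference, such as pure DMPC. Match the support, anchor fraction and temperature, and confirm similar protein loading by fluorescence.

2. Scan the bare bilayer at 34°C in fields about 3 µm wide. Add neutravidin to the liquid cell at your usual loading, wait about an hour, and rescan. Do this even if you skip everything else, since a smooth bare bilayer cannot vouch for a coated one.

3. Bleach the labelled protein on each composition. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach). For a brief, uniform circular bleach of radius w and recovery half-time t, the diffusion coefficient is D = 0.224w²/t.

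4. Plot both against composition and find where D levels off on the DMPC-rich side. Plateau D with R near one is consistent with a single fluid phase. Reproducibly lower D with full recovery suggests obstacles, even if the drop is only 10–20%. If both fall, the fluid is becoming disconnected.

5. Check that any new AFM features are not protein clusters by imaging the coated reference and testing whether warming reversibly removes them.

For now, write "mobile ligands in a connected fluid phase that may contain gel nanodomains". If you need one phase, move well inside the plateau. The evidence covers only one lipid pair and linker, gel identity is inferred, and the mechanism is unknown, so locate the boundary yourself.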